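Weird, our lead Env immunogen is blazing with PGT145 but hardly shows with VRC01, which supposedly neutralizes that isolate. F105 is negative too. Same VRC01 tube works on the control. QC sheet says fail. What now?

My bet is a well-folded trimer with a shielded VRC01 epitope. Strong PGT145 with negative F105 is what you want from closed Env, and your control clears the antibody. On cleaved, membrane-bound Env, the N197 glycan can leave VRC01 staining near background even when it neutralizes that isolate, so VRC01-based QC can fail good material.

Assuming you're staining cells, normalise to 2G12 or PGT121 instead. Strong PGT151 with weak F105 supports cleavage. Confirm by blotting immunoprecipitated surface Env beside a cleavage-defective mutant, looking for gp120 with little gp160.

Also check the design history and sequence the plasmid against the isolate tested, since changes that prevent CD4 binding can cost VRC01 binding. Look at N197, loop D, the CD4-binding loop (especially D368) and V5, including added glycans. A change there could explain the negative F105 too, so confirm closure with 17b or a V3 antibody.

Titrate VRC01 up to about 50 µg/mL with a longer incubation, comparing cold with room temperature. Run the parent Env alongside, with 3BNC117 or N6 and CD4-Ig. Recovery suggests slow or weak binding, while loss only in your design implicates the engineering. A negative parent fits shielding, but recheck its identity and the reported potency.

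Shielding isn't established for every strain or for soluble trimers, so test it with N197D if that glycan is present. VRC01 should rise while PGT145 stays high and 17b low.

Keep the fail on record for now. If it's shielding or an intentional change, request a documented exception with a suitable replacement antibody. Revert accidental changes, and if the immunogen must present that site, restore access before going further.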